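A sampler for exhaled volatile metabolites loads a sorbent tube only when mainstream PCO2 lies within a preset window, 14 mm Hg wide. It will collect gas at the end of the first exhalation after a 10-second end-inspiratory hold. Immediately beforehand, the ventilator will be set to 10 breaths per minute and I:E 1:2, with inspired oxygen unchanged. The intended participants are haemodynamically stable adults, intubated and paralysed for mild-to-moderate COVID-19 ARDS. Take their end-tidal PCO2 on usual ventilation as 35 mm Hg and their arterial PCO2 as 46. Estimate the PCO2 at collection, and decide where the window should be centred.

The end-tidal value of 35 mm Hg comes from ordinary breaths, in which gas from perfused alveoli is diluted by gas from ventilated but poorly perfused lung. That is a likely source of much of the 11 mm Hg gap in COVID-19 ARDS, with shunt contributing too. The collected breath has a different history. At 10 breaths per minute and I:E 1:2, inspiration lasts two seconds and expiration four, so with the hold its last gas leaves about sixteen seconds after inspiration began, compared with roughly three on typical ARDS settings.

Throughout that time, blood keeps delivering CO2. With stable circulation, mixed venous PCO2 should be about 51 or 52 mm Hg, and perfused alveoli will approach it, reaching perhaps 50. If dilution stayed exactly as before, the reading would be about 35/46 of that, or 38. But the hold also allows diffusion, cardiogenic mixing and redistribution between regions to carry CO2 into poorly perfused spaces, while the longer expiration lets slow, CO2-rich units contribute. The usual gap should therefore narrow, and simply subtracting 11 would probably put the window too low. Complete equilibration is unlikely, since distant unperfused regions cannot catch up in ten seconds.

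The lower ventilator rate will also cause CO2 retention, but because it is set immediately beforehand, body stores have little time to fill, and I would allow only another 1 or 2 mm Hg. Paralysis rules out breathing efforts interrupting the hold, and unchanged inspired oxygen removes any new Haldane shift from oxygen enrichment. The plausible range thus runs from just under 40, with little mixing, to about 51, with nearly complete mixing. Where a patient falls within it is uncertain, but the window is wide enough to span both.

I estimate about 45 mm Hg at collection, close to the arterial value and some 10 above the usual end-tidal reading. Centre the window at 45 mm Hg, so that it accepts 38 to 52.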